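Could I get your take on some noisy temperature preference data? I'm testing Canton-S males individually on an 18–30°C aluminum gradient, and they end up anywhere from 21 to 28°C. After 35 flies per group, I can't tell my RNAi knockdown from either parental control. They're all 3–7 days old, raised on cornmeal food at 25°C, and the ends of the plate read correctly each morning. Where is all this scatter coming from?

Most of it is probably normal fly behavior. Individuals differ, and any one position is a somewhat noisy measure. If your standard deviation is around 2°C, 35 flies per group will only reliably detect a shift of about 1.4°C.

I'd check these in order:

- Preference rises by roughly 1 to 1.5°C through the day, so use a fixed two-hour window and interleave genotypes.
- If long trials are stretching your sessions, shorten them. A lone fly usually settles in about three minutes, so one reading then lets you fit 24 to 30 flies into that window. Timing may vary with rig and genotype, so first compare 3, 10 and 20 minutes on about a dozen flies each.
- Flies may be following light, edges or humidity. Use darkness with infrared illumination, clean between runs, and keep room humidity steady.
- Correct ends don't guarantee a correct middle. Measure every few centimeters with the lid on, and keep the ceiling about 3 mm high and slippery so flies stay on the metal.

The quickest check is to film a dozen controls with the plate uniformly at 25°C, then with the gradient on. Bunching on the uniform plate reveals another cue, while continued wandering around 25°C on the gradient means taking each fly's median over several frames will help.

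Then run dTrpA1 mutants, which avoid warmth poorly. If they separate but your knockdown doesn't, verify the knockdown, then try about 65 flies per group for a 1°C shift, or a 25 versus 30°C choice if you expect a warmth-sensing defect.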